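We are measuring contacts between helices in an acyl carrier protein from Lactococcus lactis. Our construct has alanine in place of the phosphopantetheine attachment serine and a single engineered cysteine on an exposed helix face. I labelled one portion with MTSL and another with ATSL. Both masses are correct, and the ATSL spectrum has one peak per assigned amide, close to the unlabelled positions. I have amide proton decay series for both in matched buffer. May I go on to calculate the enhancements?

Yes, use the ATSL sample as your reference. ATSL is a concern when it rides on a flexible phosphopantetheine arm, where its head group can favour two long-lived states and double important peaks. In that setting, one reduces the MTSL sample with ascorbate instead. Your serine-to-alanine construct cannot carry an arm. Its label sits on an ordinary surface cysteine, and the single, nearly unshifted peaks are what a sound reference should give.

Fit each resolved amide's decay to I(t) = I(0)exp(−R₂t) in both samples, with t as the full relaxation delay. Then take Γ₂ = R₂(MTSL) − R₂(ATSL), and obtain its uncertainty by adding the two fitting errors in quadrature. Leave out overlapped peaks.

Plot Γ₂ by residue and map it onto the structure. Expect strong effects around the cysteine itself, and look for patches on other helices as signs of proximity. Where a peak disappears with MTSL, record only that the label comes within roughly 10 Å at least transiently. You need no additional sample for this analysis.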